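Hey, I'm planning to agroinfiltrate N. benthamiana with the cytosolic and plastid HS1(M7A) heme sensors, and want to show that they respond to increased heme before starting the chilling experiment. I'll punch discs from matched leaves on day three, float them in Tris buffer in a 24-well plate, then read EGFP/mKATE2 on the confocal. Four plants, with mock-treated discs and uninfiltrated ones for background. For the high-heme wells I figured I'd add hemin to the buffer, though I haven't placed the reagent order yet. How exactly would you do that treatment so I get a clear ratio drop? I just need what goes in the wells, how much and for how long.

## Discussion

Would hemin in the well reach the sensors? I doubt much would. The cuticle blocks most of a floating disc's surface. Hemin also aggregates in water and sticks to walls and membranes. I expect much of it to stay near the cut edge. The plastid sensor sits behind two more membranes. A flat ratio could then just mean failed delivery.

Can the cells make the extra heme themselves? Yes. The precursor 5-aminolevulinic acid, or ALA, is small, soluble and readily taken up by leaf discs. It bypasses the main limiting step in tetrapyrrole synthesis. Heme is then made in plastids and can be exported to the cytosol. Results differ between labs, though, on how well either ALA or hemin raises labile heme in leaves.

Does all the ALA become heme? No, much enters the chlorophyll branch. Protochlorophyllide and other porphyrins build up and damage tissue in light, so the incubation needs darkness. They also fluoresce red, near mKATE2. That could lower the ratio without any EGFP quenching, and untreated background discs would miss it.

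So I would order ALA hydrochloride. Put 1 mL of fresh 1 mM ALA in your Tris buffer in each well, with the final pH near 7. Use the same buffer at the same pH for mocks. Float the discs lower side down for about 16 hours at room temperature. Keep the whole plate in foil, and mount under dim light just before imaging. Give some uninfiltrated discs the same ALA treatment, and subtract their signal in each channel.

I am fairly confident this gives you a better chance than hemin, though the dose and time are my starting estimates. I expect the clearest drop in plastids and probably a smaller one in the cytosol.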